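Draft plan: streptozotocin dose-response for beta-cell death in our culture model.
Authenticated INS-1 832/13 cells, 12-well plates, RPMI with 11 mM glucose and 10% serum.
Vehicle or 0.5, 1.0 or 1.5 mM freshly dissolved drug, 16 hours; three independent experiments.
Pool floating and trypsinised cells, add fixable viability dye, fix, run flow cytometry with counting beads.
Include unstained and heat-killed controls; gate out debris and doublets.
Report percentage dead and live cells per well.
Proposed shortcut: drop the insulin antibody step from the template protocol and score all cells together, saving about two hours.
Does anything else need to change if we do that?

An insulin antibody earns its place when the sample is a mixture, as with dispersed islets, where surviving alpha and delta cells would dilute the apparent killing of beta cells. Your wells contain an authenticated clonal beta-cell line, so there is no second cell type for it to exclude.

The cells could still vary in insulin content, and treated wells may differ from vehicle in that respect, because stressed cells can lose insulin and dying cells can leak it. The viability dye does not depend on insulin, however. It reports whether the membrane was intact before fixation. An insulin gate could actually discard the most damaged cells preferentially at the higher doses, so scoring everything suits your endpoint better. You give up the ability to say whether survivors still contain insulin, but you aren't proposing to report that.

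Treated wells will also have more detached cells and fragments than vehicle wells. Pooling the floaters with the trypsinised cells deals with detachment. Cells that have disintegrated completely will fall into the debris gate and be missed by the percentage dead, but the beads give you absolute live counts, which still register that loss. Those counts also reflect any slowing of proliferation, which is why having both readouts is useful. None of this depends on the antibody.

As for the handling, omitting the stain removes permeabilisation and several washes, leaving fewer opportunities to lose fragile cells. The dye binds covalently before fixation and needs none of those later steps. Your unstained and heat-killed controls will still define the negative and positive populations, and you have one less fluorophore to compensate for. Streptozotocin's instability in solution could make the effective dose drift between experiments, but you are already dissolving it fresh, and three independent runs will show the remaining variation.

Drop the antibody step and take the two hours. The rest of the plan can run as written, with the results reported as percentage dead and live INS-1 832/13 cells per well.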